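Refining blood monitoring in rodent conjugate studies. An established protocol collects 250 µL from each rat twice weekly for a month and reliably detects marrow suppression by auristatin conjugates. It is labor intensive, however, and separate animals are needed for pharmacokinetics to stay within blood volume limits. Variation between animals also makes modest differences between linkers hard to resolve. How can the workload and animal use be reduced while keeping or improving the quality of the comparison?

I would switch to microsampling and take hematology and pharmacokinetics from the same rats. This removes the satellite groups and lets you relate each animal's marrow response to its own exposure.

For hematology, collect about 50 to 75 µL from the saphenous or tail vein into appropriately sized EDTA tubes. Use a small-volume analyzer or validated predilution mode that reports reticulocytes and a differential. After a single dose, sample at baseline and around days 4, 7, 14 and 21, adjusting to the nadir in your existing data. Prioritize absolute reticulocytes and neutrophils, since hemoglobin responds slowly.

For pharmacokinetics, take 10 to 20 µL capillary samples at about 10 minutes, 6 hours, 24 hours and 48 hours, then alongside the counts. That usually supports total antibody and conjugate immunoassays. Free MMAE needs sensitive LC-MS/MS, so allow about 50 µL at three selected times. The total comes to roughly 0.7 mL, compared with 2 mL for your current hematology alone.

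To resolve modest linker differences, randomize by weight and baseline counts, match payload doses, and bleed at the same site and time of day. Analyze with baseline as a covariate and compare suppression against exposure. Choose doses causing partial suppression, because linkers look alike when counts bottom out. Five or six rats per group is a reasonable start, but set the final number from your historical variance, and share concurrent vehicle and benchmark groups across candidates.

If you are comparing MMAE linkers of similar hydrophobicity that differ in cleavage by neutrophil proteases, one dose may miss the difference, since that injury seems to accumulate. Give four weekly doses and count at baseline, before dosing on days 8 and 22, and on day 29, making the late comparison primary.

Before switching, compare paired standard and small samples within an already scheduled study, including suppressed animals, since dilution costs precision at low counts. Collect freely flowing blood and mix immediately to avoid platelet clumping. If diluted counts prove unreliable, keep full-volume samples at baseline, nadir and recovery, and microsample only for pharmacokinetics.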